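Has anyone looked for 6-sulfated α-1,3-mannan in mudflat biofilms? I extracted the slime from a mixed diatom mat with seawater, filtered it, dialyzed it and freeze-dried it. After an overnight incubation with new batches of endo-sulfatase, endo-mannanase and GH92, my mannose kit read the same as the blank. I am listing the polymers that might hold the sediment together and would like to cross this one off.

Your extract was only dialyzed, so the other slime polymers are still present. Diatom exudate can block these enzymes completely, making your result inconclusive. Fractionate it by anion exchange with NaCl steps, locate mannose-rich fractions by acid hydrolysis, then desalt and digest those. Also add an exo-acting mannose-6-sulfate sulfatase, because your enzymes release mostly mannose-6-sulfate, which the kit misses. Evidence for the inhibition is limited and comes from cultures, so spike pure mannan into your purified fraction and into buffer. Report "not detected" only if the sample stays negative and both gains match.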